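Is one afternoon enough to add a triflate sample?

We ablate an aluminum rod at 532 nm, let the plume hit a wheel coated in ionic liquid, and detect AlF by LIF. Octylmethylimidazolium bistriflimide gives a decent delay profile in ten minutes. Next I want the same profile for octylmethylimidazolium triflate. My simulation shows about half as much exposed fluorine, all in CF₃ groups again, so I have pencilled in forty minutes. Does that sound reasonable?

Best answer: Budget for a tenth of your reference signal. Triflate yields much less AlF than its exposed CF₃ groups suggest, probably through competing chemistry. Tetrafluoroborate errs the other way, roughly matching bistriflimide, so no blanket correction rescues exposure scaling. Use a measured ratio for each anion.

With r = 0.10, equal signal-to-noise takes 10/r = 100 minutes if signal shot noise dominates, or 10/r² = 1,000 minutes if background does. That ratio comes from one instrument, so alternate both liquids at the same high fluence to check it before booking.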